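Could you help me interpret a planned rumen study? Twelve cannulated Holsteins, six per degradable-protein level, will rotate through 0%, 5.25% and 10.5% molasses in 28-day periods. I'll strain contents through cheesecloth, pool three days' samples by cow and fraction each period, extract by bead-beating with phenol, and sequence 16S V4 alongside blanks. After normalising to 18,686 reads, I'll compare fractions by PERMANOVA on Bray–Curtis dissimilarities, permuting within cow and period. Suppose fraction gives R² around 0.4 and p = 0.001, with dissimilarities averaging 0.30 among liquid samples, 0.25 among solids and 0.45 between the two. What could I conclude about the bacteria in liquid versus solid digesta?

Let's start with what could produce this result without a real difference. PERMANOVA responds to spread as well as location, and our liquid samples are more variable than our solids. But if both clouds shared a centre, we would expect between-fraction dissimilarities near 0.28, and we have 0.45. Treating the averages as distances, the squared gap between centres is roughly 0.45² − (0.30² + 0.25²)/2, or 0.13. That gap of about 0.36 fits an R² around 0.4. Our design is also balanced, with 36 pairs, and each pair shares its cow, protein level and molasses dose, so unequal spread cannot plausibly explain it.

Next we follow the material through the cheesecloth, which does more than drain it. It passes fine particles with their attached bacteria, holds back some fluid, and sheds loosely attached cells into the liquid when squeezed. These effects mostly make the fractions look more alike. Any DNA from clean cloth, tubes or reagents should be negligible against such dense communities, and the blanks check the reagent contribution.

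Then we come to extraction. Fibre can cushion the beads, and plant material can contribute inhibitors and organelle sequences. To create our gap, extraction would have to distort a large share of the profile in one fraction alone. That is unlikely with bead-beating and phenol applied to both, provided we remove chloroplast and mitochondrial reads as usual before normalising.

So we can conclude that liquid and solid digesta carry clearly different bacterial communities in these cows, with fraction accounting for about 40% of the variation in Bray–Curtis composition. The liquid also appears somewhat more variable. This describes relative abundances in the fractions as strained, averaged across diets. Identifying the responsible taxa or any diet effects needs further analysis, and absolute numbers and activity need other measurements.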